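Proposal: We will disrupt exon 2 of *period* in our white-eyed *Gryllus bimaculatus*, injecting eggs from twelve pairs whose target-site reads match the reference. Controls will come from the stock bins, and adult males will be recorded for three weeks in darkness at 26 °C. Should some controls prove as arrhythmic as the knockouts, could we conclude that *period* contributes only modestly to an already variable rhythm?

Review: The comparison rests on a stock chosen for one trait being normal in another. Laboratory lines bring along peculiarities that nobody selected, and these get charged to the experiment. Mice given human antibody receptors, for instance, can have unusually low early tuberculosis counts without any treatment. Nobody knows why, but it may leave less room to show protection.

Your controls could narrow the contrast too. White-eyed crickets can already carry a large *period* deletion that removes exon 2, and homozygotes behave like engineered knockouts. It is known from only one colony, but if yours has it, you would understate the gene's importance by comparing mutants with mutants. Your reads won't exclude it, because a carrier's intact chromosome amplifies alone and looks perfectly wild type.

I would not accept the conclusion without evidence that every founder has two intact copies. Please amplify exons 1, 2 and 3 from virgins of both sexes, beside an unlinked control. Treat repeated failure of only exons 2 and 3 as a probable homozygous deletion. Measure exon 2 in the rest by quantitative PCR against a single-copy autosomal gene, where intact animals should give about 1 and carriers 0.5. Breed both knockouts and controls from cleared pairs.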